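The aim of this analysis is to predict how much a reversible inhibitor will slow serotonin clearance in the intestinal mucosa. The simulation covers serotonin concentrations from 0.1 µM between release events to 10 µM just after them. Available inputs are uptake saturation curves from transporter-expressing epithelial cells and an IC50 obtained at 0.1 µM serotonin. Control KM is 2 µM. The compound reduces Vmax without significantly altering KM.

These uptake rates come from transporters that face outward at rest and accumulate facing inward as serotonin rises, because the return step is slowest. An inhibitor favoring the inward state therefore strengthens during release, while its effect on KM can disappear into fitting error. Using the existing IC50 throughout could understate peak potency about threefold.

1. Before simulating, we will collect parallel inhibition curves at 0.1, 2 and 10 µM serotonin, with linear uptake and the preincubation used for the saturation curves.

2. We will estimate IC50(0.1 µM)/IC50(10 µM) and its confidence interval. Only a narrow interval around 1 will justify constant potency.

3. We will fit 1/IC50 = (1 − θ)/Kic + θ/Kiu, where θ = [S]/(KM + [S]) and the constants describe resting and saturated transporter, respectively.

4. At each simulated serotonin concentration, uninhibited uptake will be divided by 1 + [I]/IC50, using the corresponding IC50.

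Few compounds support the expected shift, and tissue ion gradients may alter it. Predictions will therefore use our measured constants and carry their uncertainty.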